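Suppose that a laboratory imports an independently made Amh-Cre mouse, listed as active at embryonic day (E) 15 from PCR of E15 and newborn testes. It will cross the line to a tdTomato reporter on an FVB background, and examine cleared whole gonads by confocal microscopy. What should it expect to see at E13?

The tempting prediction is darkness, but the listing contains no negative observation. When a series is positive from its first sample, it places no limit on how much earlier the change began. The E13 cords may therefore be red already, and someone trusting the listing might discard sound animals as leaky.

For this line, that remains a possibility to test. The Plekha5-inserted AMH-Cre, commonly dated to E14–15, can label essentially all Sertoli cells by E12.5, with its target protein lost about a day afterwards. Even for that line, laboratories report mixed results.

The imported mouse needs its own series, starting before E12.5. Collect PCR-sexed E11.5 gonads, then E12.5 and E13.5, continuing later if these are unlabeled. Place onset between the last negative and first positive stages. If none is negative, report only that recombination has occurred by the earliest.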